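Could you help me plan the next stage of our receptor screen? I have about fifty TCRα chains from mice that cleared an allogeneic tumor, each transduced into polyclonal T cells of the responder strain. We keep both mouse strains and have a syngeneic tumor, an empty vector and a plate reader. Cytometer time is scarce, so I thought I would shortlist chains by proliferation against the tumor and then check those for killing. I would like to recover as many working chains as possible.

Make one change before you start: add a parallel screen against splenocytes from the tumor's strain, and shortlist anything that responds in either screen. Chains can confer good killing yet give no measurable proliferation against the tumor, so your present plan could cost you about half of what you want. The extra plates need only your plate reader.

1. Prepare splenocytes from both strains, with the responder strain as the control. Give them 25 µg/mL mitomycin C for 45 minutes at 37°C, followed by three washes. Use round-bottom wells holding 300,000 splenocytes and 100,000 T cells.
2. Give both tumors 50 µg/mL for 60 minutes and wash them. Use flat-bottom wells holding 50,000 tumor cells and 100,000 T cells, plus wells of T cells only. You still need this arm because splenocytes will not display tumor-specific antigens unless supplied with them.
3. Run everything in triplicate at 200 µL, measure tetrazolium conversion after 72 hours, and repeat on a separate occasion.
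4. Judge each arm on its own with ANOVA and Tukey's correction. Look for an allogeneic response significantly greater than the chain's backgrounds and than the matching responses of untransduced and empty-vector cells.
5. Book the cytometer for every chain that clears at least one arm, even if its tumor wells were flat.
6. Set those T cells on untreated fluorescent tumor cells at 2:1 for 24 hours. Stain with propidium iodide and calculate the fraction of fluorescent targets that are dead. Your working chains are those that significantly outkill control T cells while sparing the syngeneic tumor.

My estimate of the loss is based on limited evidence, and a tumor that costimulates well may lose fewer. Cross-tabulate the two arms against killing to learn your own figure. Save a little cytometer time for chains that failed both arms, too, because we cannot assume that they do not kill.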